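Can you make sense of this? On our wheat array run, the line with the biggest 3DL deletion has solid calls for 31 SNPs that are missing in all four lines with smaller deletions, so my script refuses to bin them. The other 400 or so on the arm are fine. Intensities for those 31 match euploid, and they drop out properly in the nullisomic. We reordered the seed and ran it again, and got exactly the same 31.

My best bet is that your biggest deletion isn't a simple terminal one, and that the line has kept a small piece of distal 3DL. The four smaller deletions would all lack that piece, and your script fails because it assumes they are nested. The nullisomic and the repeat run argue against bad assays or a seed mix-up.

Start by locating the 31 probes on the Chinese Spring reference. A block running to the end of the arm suggests an interstitial deletion with the tip rejoined. A block short of the end suggests a more complex rearrangement. Either way, the piece could also have moved to another chromosome. If they are scattered, check the line's genome-wide calls for a different background, whose 3A or 3B alleles might be supplying the signal.

Confirm with two or three D-specific PCR assays on all five lines, the euploid and the nullisomic, and sequence the odd line's products. If you need to know where the piece sits, use FISH with probes from the block, plus pAs1 to identify 3D.

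Meanwhile, bin the 31 distal to the breakpoint of your smallest deletion, and let the script treat the odd line as having a retained segment. Tell the stock centre once it's confirmed, since anyone mapping with that line could wrongly exclude the region.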